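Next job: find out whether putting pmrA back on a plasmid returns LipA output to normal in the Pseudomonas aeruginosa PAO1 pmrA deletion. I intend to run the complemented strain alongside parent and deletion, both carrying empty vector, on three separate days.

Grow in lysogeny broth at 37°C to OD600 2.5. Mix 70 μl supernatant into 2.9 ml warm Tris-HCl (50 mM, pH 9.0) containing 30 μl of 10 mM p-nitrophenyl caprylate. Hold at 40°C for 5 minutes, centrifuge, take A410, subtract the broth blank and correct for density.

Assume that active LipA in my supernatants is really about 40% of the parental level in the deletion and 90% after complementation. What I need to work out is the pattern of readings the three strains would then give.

Lipase cleaves p-nitrophenyl caprylate to release p-nitrophenol, which is almost entirely in its yellow form at pH 9. The reaction contains 0.1 mM substrate, enough for an A410 of roughly 1.8 in a 1 cm cuvette if fully hydrolysed. While readings stay well below that, the colour formed in five minutes should be about proportional to active enzyme. The broth blank removes medium colour and spontaneous hydrolysis.

Could the second secreted lipase, LipC, blur the comparison? It can attack this substrate too, but it would have to supply a large share of the activity to change the pattern, and LipA is by far the dominant lipase in ordinary PAO1 broth supernatants. Even allowing a constant background of a tenth of the parental signal, the deletion would read 46% and the complemented strain 91%. That leaves the interpretation unchanged.

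I therefore expect the parent with empty vector to read highest, the deletion with empty vector to read about 40% of that, and the complemented strain about 90%. For illustration, a blank-subtracted parental A410 of 0.50 would go with roughly 0.20 and 0.45. At OD600 2.5, those become 0.20, 0.08 and 0.18 per OD unit.

Absolute values may shift between days, but the drop and recovery should appear each time. Three replicates may not separate 90% from 100%, so the result will read as pmrA restoring LipA output to nearly normal.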